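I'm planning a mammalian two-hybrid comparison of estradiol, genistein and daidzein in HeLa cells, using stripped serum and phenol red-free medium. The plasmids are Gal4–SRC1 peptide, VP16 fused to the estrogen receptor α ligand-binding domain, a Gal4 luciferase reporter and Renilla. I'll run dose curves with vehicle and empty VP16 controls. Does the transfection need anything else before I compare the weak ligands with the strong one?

No, that mix is fine. An extra plasmid is worth considering when the receptor partners with RXR. With the FXR ligand-binding domain in HeLa cells, for instance, real agonists can appear unable to recruit a coactivator until RXR is cotransfected, so there you would test with and without it. Your receptor is estrogen receptor α, which works as a homodimer and doesn't need RXR as a partner. Keep total DNA equal, normalize to Renilla, and compare the three dose curves against your controls as planned.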